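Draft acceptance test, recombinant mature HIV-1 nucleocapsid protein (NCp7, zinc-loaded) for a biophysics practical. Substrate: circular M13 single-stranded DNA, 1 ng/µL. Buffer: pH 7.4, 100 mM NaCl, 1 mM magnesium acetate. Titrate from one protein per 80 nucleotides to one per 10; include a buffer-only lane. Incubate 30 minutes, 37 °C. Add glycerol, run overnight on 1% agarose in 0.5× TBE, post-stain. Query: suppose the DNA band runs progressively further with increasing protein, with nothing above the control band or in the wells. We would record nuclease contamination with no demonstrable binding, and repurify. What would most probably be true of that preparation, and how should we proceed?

Should the protein bind at these concentrations? DNA at 1 ng/µL is about 3 µM in nucleotides. The titration therefore spans roughly 40 to 300 nM protein. I expect appreciable binding there in 100 mM salt. Each circle of about 7,250 nucleotides is offered 90 to 725 proteins. At six or seven nucleotides per site, that reaches about two-thirds coverage at most.

Must binding slow the band? That assumes added mass and lost charge outweigh any change in shape. NCp7 is only about 6 kDa. Even 725 copies would pack into a ball a little over 20 nm across. Naked M13 in dilute TBE is a loose coil several times wider. The protein adds little bulk, but it is a strong nucleic acid condenser. Drawing that coil inward would ease its passage through agarose. Charge neutralisation opposes this, though the protein partly replaces counterions already there. Below saturation, compaction can plausibly win.

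Shouldn't something stick in the wells? Aggregation is favoured near saturation and at higher DNA concentrations. This mixture is dilute and stays below full coverage, so empty wells don't trouble me.

Would nuclease give the same picture? The first cut turns a circle into a full-length linear strand. Further random cuts produce a broadening smear and a fading band. An exonuclease needs an end to start from. Magnesium permits digestion, but one band moving steadily further fits it poorly.

I think the preparation most probably contains active NCp7 that binds and compacts the DNA. Don't repurify on this result. Treat part of the highest-ratio reaction and the buffer control with SDS and proteinase K, then run them beside untreated portions. If the band returns to the control position and intensity, as I expect, accept the batch and record faster migration as binding. Repurify only if the deproteinised DNA remains shortened or smeared.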